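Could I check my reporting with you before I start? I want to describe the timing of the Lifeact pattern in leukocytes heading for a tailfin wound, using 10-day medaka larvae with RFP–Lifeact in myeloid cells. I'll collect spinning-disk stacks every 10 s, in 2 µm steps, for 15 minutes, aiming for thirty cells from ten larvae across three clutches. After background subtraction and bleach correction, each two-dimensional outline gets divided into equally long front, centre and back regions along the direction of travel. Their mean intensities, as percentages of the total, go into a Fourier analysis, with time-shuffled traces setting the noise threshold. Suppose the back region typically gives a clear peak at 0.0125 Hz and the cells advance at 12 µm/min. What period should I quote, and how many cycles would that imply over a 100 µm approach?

The first thing to check is whether your recording can resolve that frequency. A peak at 0.0125 Hz corresponds to 80 s, so you have eight stacks per cycle and about eleven cycles in a full recording. That is well below your 0.05 Hz sampling limit. Frequency bins are about 0.0011 Hz apart, putting the neighbouring bins at roughly 73 and 88 s, with coarser resolution for cells that leave the field early.

I also wondered about membrane folding. A rear that bunches up or thickens can look brighter in a two-dimensional outline without gaining actin per unit of membrane, and percentages also make the back rise whenever the front dims. These effects could contribute appreciably to the brightness. However, to supply a clear peak they would themselves have to recur every 80 s, so they would still be part of the rhythm of the Lifeact pattern you are describing. You would need a membrane or volume reference to claim local actin enrichment, but not to report this timing.

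Finally, shuffling removes all temporal correlation, so slow drift can exceed that threshold without being periodic. Drift mostly adds power at the lowest frequencies, though, and is an unlikely source of a distinct peak at about eleven cycles per record that recurs across cells.

I would quote a period of about 80 s. At 12 µm/min, a 100 µm approach takes 500 s, giving 6.25 cycles, or about six, with one per 16 µm travelled. This assumes that the speed represents progress towards the wound, since a winding path would add cycles. You could write: "The rear share of Lifeact signal oscillated with a typical period of about 80 s, equivalent to roughly six cycles over a 100 µm approach."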